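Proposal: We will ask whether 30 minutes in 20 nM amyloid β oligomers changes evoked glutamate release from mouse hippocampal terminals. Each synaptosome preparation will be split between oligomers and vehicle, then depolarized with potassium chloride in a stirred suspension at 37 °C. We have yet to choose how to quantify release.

Review: Variable yield between preparations need not concern us, since each supplies its own control.

I considered whether the treatment could also change whatever reports release, allowing two effects to offset each other. That may happen in paired-pulse recordings, where amyloid might desensitize the reporting AMPA receptors. Evidence there is unreplicated, and labs differ on desensitization's role, so those recordings need an imaging check.

Such masking requires a postsynaptic response as the readout. Your terminals discharge glutamate into a solution where it can be assayed chemically, so that requirement is missing.

Use the standard glutamate dehydrogenase assay, following NADPH fluorescence. Record a baseline, depolarize, calibrate with a known glutamate addition, and compare calcium-dependent release per milligram of protein between the paired samples.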